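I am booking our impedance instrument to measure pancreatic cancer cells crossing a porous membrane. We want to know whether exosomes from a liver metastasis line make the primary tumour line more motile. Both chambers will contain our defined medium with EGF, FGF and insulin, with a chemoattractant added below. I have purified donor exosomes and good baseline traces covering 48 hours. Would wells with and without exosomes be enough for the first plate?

Give half of that first plate to cells whose own exosome release is suppressed. Your recipients will secrete vesicles into the upper chamber while receiving several strong growth signals. If those inputs already drive a full response, active donor exosomes could leave the trace unchanged. Measuring electrically does nothing to remove that risk.

Begin by finding a usable dose of GW4869, a neutral sphingomyelinase inhibitor. Explore around 10–20 µM, checking viability over the full exposure, including any pretreatment. Count released vesicles and divide by cell number. A partial fall is expected, because other production routes continue. Without a fall at a tolerated dose, the experiment will be uninformative.

Next, lay out these conditions with identical DMSO:

| Recipients | Plain liposomes | Donor exosomes |
|---|---|---|
| Vehicle | A | B |
| GW4869 | C | D |

Inhibition may take a couple of days to show, so pilot a 48-hour pretreatment. Seed equal numbers of viable cells, and keep the drug in both chambers. At seeding, add exosomes from untreated donors at 10 µg/mL protein, repeating every 48 hours if you extend the run.

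Subtract each well's background and compare signals at a time chosen beforehand. Your main result is D − C, the migration restored by exosomes. A − C measures inhibition and, when it is clear, (D − C)/(A − C) gives the share recovered. Across independent plates, test whether D − C exceeds B − A.

Rescue with little change in B means that donor exosomes support migration when the cells' own supply is low. To claim something special about the metastasis, compare an equal dose of recipient exosomes under the drug.

This design has narrow support from spheroid cultures, and saturation is only a likely explanation. Verify the impedance signal by counting cells beneath the membrane, measure proliferation, and include a mock isolate. Because GW4869 also changes ceramide metabolism, confirm with RAB27A knockdown, especially if rescue fails.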